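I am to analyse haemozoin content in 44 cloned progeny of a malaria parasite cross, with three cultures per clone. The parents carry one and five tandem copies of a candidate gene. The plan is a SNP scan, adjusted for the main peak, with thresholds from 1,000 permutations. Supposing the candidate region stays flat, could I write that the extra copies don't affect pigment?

That sentence would be about dose, whereas the test is about parentage. The two agree only if a repeat passes down intact, and arrays can contract or expand without disturbing a single neighbouring SNP.

If many of my supposed five-copy progeny really hold two, I am comparing groups that barely differ, and I could dismiss a real effect. Adjusting for the main peak reduces noise but cannot restore the missing contrast. A flat scan would entitle me only to "no haplotype effect was detected".

To say more, I need quantitative PCR counts for all 44, from the cultures used for pigment. I'll tabulate them against main-peak genotype to expose sparse combinations, then estimate the slope of pigment on copies within each genotype. I can call dosage unimportant only if both confidence intervals exclude a meaningful effect.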